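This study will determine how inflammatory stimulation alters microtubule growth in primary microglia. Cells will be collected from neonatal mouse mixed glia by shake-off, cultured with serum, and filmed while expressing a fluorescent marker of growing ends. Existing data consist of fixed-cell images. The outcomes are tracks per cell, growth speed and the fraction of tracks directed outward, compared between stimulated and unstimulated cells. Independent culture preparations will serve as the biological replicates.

The customary first choice would be mRNA transfection, or a specialized AAV capsid with five to seven days allowed for expression. Both assume that microglia resist standard vectors. These particular cultures are permissive to the stock capsid AAV-DJ and express single-stranded vectors within two days, so a longer wait would needlessly overrun the culture window. We therefore fix imaging at 48 hours after transduction.

**Preparation.** The vector will be single-stranded AAV-DJ expressing an eGFP-tagged plus-tip-binding peptide from CBh. Cells will grow on collagen IV-coated glass in DMEM containing 10% FBS and 10 ng/mL CSF-1, for no more than four days.

**Dose.** The starting MOI will be 5 × 10^4 genomes per cell, with volume calculated as cells × MOI ÷ titer. Thus 100,000 cells would receive 5 µL of a 10^12 genomes/mL stock.

**Lot acceptance.** Because the supporting evidence is from a single laboratory and outcomes vary among others, each lot must be tested locally at the starting MOI and threefold above and below it. We will record the fluorescent fraction and select the lowest dose yielding separate comets trackable in five-minute recordings. Low, homogeneous signal is expected and will not prompt a dose increase. Failure at all doses will prompt a move to mRNA or a specialized capsid.

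**Baseline.** Nos2, Ptgs2 and Il1b transcripts will be compared by qPCR between virus-only and untreated cultures, with LPS as the positive control. We anticipate no detectable vector effect, while recognizing that this panel could miss an interferon response.

**Responsiveness.** Transduced cells given 5 µg/mL LPS should show more outward growth by roughly one hour and maximal track counts around four hours. Stimulation will be timed so that both points fall within the imaging session.

**Comparison.** Tracking settings will be identical across conditions. Outcomes will be summarized per cell, averaged per preparation, and compared within preparations. Conclusions will apply only to this culture system.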